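Dear colleague,

A bacterial taxonomist would naturally assume that a genus assignment is safe once two tree-building methods agree. Yet close freshwater genera differ by few bases, and a small error in the reference alignment can misdirect both methods. Changing the algorithm leaves their common input untested. Your proposal brought this to mind.

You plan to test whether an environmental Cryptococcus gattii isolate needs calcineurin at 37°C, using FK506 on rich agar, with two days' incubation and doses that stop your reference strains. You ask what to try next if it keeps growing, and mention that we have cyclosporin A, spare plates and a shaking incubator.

Cyclosporin would be your second tree method. It uses a different binding protein, but both drugs must reach adequate levels inside the same cell, and tests with one prerequisite can fail together. Poor entry or brisk export might be your faulty alignment, though neither is established. Two weak responses would tempt you to dismiss an enzyme that the isolate needs.

The taxonomist can repair the input, whereas you must bypass it. Get two independent deletions of the catalytic subunit, and expect a worse defect than either drug gives. Compare them with the treated and untreated parent in fivefold dilutions at 24°C and 37°C. If the mutants still grow on agar, use that shaker for triplicate liquid curves lasting up to 96 hours, alongside reference-strain mutants, because their advantage may disappear there.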